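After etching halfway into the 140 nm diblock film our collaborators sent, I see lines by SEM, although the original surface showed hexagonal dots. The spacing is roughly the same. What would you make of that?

My best bet is that the cylinders stand upright at the surface but lie down or tilt deeper in the film. Similar spacing fits one cylinder phase in two orientations. At 140 nm the film is probably several periods thick, so the top and bottom can orient independently, particularly if the substrate prefers one block. Lines could be about 13% closer together than neighboring dots simply from hexagonal geometry.

I'd consider three explanations, in this order.

- The substrate may not be neutral enough, giving parallel cylinders that extend upward. A better matched underlayer or a thinner film is the usual fix.

- The buried structure may have been trapped during casting or early annealing. Successive blade coats can apparently start ordering separately, setting an orientation that survives long heating. That can help or hinder upright order, so compare one coat with two at equal thickness. A more effective thermal or solvent anneal may also help.

- The etch may have made the lines, by roughening the film or causing neighboring domains to merge or collapse. This tends to give short, ragged features, whereas real cylinders give smooth fingerprints. Lower power in short bursts should reduce it.

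The quickest deciding test is a cross section of an unetched piece. Cleave it cold, add contrast with a stain or a very brief selective etch, and image at 1 to 3 kV. Upright cylinders above horizontal lines or rows of dots would confirm a real change. If cleaving is awkward, etch separate pieces to roughly a quarter, half and three quarters of the depth. GISAXS above and below the film's critical angle is a good fallback that needs no etching.

Ask your collaborators what underlayer and anneal they used, and whether they coated more than once. If you need continuous vertical channels for pattern transfer, wait for the cross section before committing the rest of the film.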